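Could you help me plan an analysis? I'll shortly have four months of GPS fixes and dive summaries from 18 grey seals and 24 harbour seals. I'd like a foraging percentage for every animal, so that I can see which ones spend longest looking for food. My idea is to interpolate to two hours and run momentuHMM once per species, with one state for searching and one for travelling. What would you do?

Run it twice per species, the second time with three movement states. Your version will count some slow, winding swimming as travel. An extra search state hardly affects certain animals, but adds up to about a quarter to labelled search in grey seals and over 40% in harbour seals, so your ranking could change.

1. Assign a fixed non-diving state to intervals with under 44.4% diving. Assign a fixed unknown state to those lacking dive summaries or lying in location gaps longer than six hours.
2. Choose gamma steps and zero-mean wrapped Cauchy angles. Retain the best of 25 random starts, then obtain Viterbi labels.
3. Call the shortest, least directed steps focused search, the middle ones broad search, and the longest, straightest ones transit. Without confirmed feeding attempts, both searches are putative foraging.
4. Review BIC and the fitted distributions, then give most attention to each seal's two search percentages and a map of its reassigned intervals.

If your conclusions persist, your original model suffices. If not, report focused and broad search separately where the reassigned track is slow and winding, and show both sets of percentages where it isn't.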